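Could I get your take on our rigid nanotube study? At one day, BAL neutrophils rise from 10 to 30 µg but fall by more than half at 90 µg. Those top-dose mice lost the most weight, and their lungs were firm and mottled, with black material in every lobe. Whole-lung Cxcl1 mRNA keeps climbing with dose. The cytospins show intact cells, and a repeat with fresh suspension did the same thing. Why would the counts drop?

My best bet is that lavage is under-recovering neutrophils at 90 µg. Firm, mottled lungs, greater weight loss and rising Cxcl1 all suggest worse inflammation, so I wouldn't read the drop as a smaller response. Lavage only collects free cells from airspaces the fluid reaches, but you'll need tissue to confirm the cause.

- Most likely, nanotube agglomerates and exudate plug small airways, so fluid samples the least affected regions. Check return volumes by dose, though normal return doesn't exclude this.
- Neutrophils may also be stuck in tissue, fibrin or extracellular traps around the fibres. Intact cells on cytospins only tell you about those that washed out.
- Cell and nanotube clumps may be lost during filtering or counting. Inspect unfiltered fluid and count by hand.

The quickest test is H&E and Ly6G staining on any saved lung, ideally unlavaged. Score coded slides from every available lobe, since lesions are patchy. Neutrophil-packed airspaces behind plugs indicate poor recovery, while cells held in vessels and septa suggest impaired migration.

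Next time, add a 60 µg group if the weight loss is acceptable. Tie off the left lung for fixation without lavage, wash the right three times with 0.4 mL of cold PBS with EDTA, then digest it for flow or assay myeloperoxidase. Include a nanotube-spiked control for assay interference.

If tissue neutrophils also fall, check blood counts for depletion and CXCL1 protein in lavage and plasma. Otherwise, report both compartments, treat the 90 µg count as a probable underestimate and use 30 µg or less for lavage comparisons, checking that histology agrees.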